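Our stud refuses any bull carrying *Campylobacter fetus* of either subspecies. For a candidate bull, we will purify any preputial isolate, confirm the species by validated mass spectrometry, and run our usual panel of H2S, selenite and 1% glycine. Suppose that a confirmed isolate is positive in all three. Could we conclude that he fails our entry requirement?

Most people would worry about a harmless preputial *Campylobacter* being mistaken for *C. fetus*, but your species confirmation covers that.

A subtler issue is the fixed glycine cutoff, since criteria based on typical specimens exclude real but unusual ones. Electrophysiologists who demand large proton currents probably lose valid recordings from tiny cells in this way. In your panel, subsp. *venerealis* can tolerate up to 1.1% glycine and pass for subsp. *fetus*, which is why naming the latter takes growth above 1.1%.

Your isolate could well be such a strain. To change your answer, though, the confusion would have to move him between an acceptable category and an unacceptable one, and you exclude both. Run the usual panel, record *C. fetus*, and refuse him entry. That decision needs no extra plates.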